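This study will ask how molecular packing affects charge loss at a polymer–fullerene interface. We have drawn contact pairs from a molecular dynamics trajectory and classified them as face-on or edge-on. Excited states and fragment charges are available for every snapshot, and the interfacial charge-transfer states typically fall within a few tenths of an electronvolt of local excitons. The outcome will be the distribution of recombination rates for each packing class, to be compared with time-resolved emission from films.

The natural first choice is to pair each charge-transfer state with the distant ground state and automate the two-state formula. We will compute that only as a comparator. Exciton mixing distorts the transition charge difference, and the wide gap amplifies the distortion. Recombination couplings can be exaggerated 30- to 100-fold even when separation couplings are right within about threefold. Because rates go as coupling squared, a few affected snapshots could dominate a class average.

The primary analysis will use multistate fragment charge difference on every snapshot, regardless of state purity. We will diagonalize the donor-minus-acceptor charge matrix covering the ground state and all low-lying bright and dark states. Eigenvectors will be assigned to neutral or charge-transfer blocks by eigenvalues near 0 or ±2. The transformed Hamiltonian will be rediagonalized blockwise, and its remaining off-diagonal elements will enter Marcus–Levich–Jortner rates. Strongly coupled or delocalized cases will be flagged.

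Because findings elsewhere are inconsistent, we will measure the discrepancy between treatments in each packing class and enlarge the state space until recombination couplings converge.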